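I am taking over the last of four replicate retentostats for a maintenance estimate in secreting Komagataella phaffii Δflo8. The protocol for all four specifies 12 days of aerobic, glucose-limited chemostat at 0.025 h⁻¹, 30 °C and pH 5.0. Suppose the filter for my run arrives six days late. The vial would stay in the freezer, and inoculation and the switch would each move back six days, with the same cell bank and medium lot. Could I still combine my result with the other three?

The thing to do first is count the days my cells would spend in the chemostat. Its start and its end both move by six days, so the count is still 12, or 7.2 volume changes, just as for the other replicates.

I check because a late filter can do real harm. If the reactor were already running and I left it to wait, the chemostat would last 18 days. For this strain, that brings close to twice the maintenance requirement in the retentostat, together with reduced viability and biomass yield. Having passed five volume changes would be no protection, and I would have to analyze that run apart from the rest.

Here the cells would spend the whole delay frozen. The date on the calendar changes, while their time under glucose limitation stays the same. There is no reason for an extra control or a correction.

I will confirm steady state, switch on chemostat day 12, fit maintenance from viable biomass as usual, and pool all four runs.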